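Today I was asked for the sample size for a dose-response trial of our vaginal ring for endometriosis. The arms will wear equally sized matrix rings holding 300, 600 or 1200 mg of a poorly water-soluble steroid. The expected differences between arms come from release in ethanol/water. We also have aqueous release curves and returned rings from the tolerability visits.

Before calculating power, I need to know that these arms receive different doses. The steroid may saturate the small vaginal fluid volume, capping delivery even though ethanol/water separates the rings. Overlapping aqueous curves would warn me, but only worn rings can confirm it. I will assay the returns and fit a separate γ per loading, dividing its sink rate constants by (1 + γ) until predicted release equals loading minus residue. If delivered masses match, more participants cannot rescue the comparison, and I will propose loadings below the plateau.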